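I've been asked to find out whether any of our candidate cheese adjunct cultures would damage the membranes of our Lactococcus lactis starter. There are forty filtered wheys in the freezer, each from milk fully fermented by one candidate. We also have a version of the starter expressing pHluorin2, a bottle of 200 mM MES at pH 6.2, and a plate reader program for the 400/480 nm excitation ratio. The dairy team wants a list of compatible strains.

The natural first move is to put whey straight onto buffered cells and rank the ratios. But these wheys are probably around pH 4.5 and full of lactate. Such samples can dim pHluorin2 and wipe out both excitation peaks, even after equal mixing with 200 mM MES. I would still get a ratio, and it might look healthy, so I could approve a harmful adjunct as well as reject a harmless one. Acid and lactate together can also kill cells.

So the essential job is to titrate each whey with NaOH. I'll aim for pH 6.2 and accept 5.5–6.5 on the first pass. Then I'll combine equal volumes of whey and buffered starter and wait 30 minutes.

I need uninoculated whey medium at matching pH as my intact reference, neutralized wheys from a known producer and a non-producer, and fully permeabilized cells. Nisin at 10 µg/mL serves for Listeria, but I must verify a dose for our starter.

I'll collect 520 nm emission with excitation at 400, 440 and 480 nm. The middle reading tells me whether the trough survives: a = (F400 − 2 × F440 + F480)/3200 must be positive, including for strains that seem compatible. Otherwise the well is invalid, and I check its pH and rerun it. Faint or marginal wells get a full scan against the controls, since permeabilization at pH 6.2 should leave both peaks.

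Only then will I take R = F400/F480 and calculate percent intact as 100 × (R − Rpermeabilized)/(Rmedium − Rpermeabilized). Anything at or below 50% gets repeated with fresh whey at exactly pH 6.2.

An adjunct could also inhibit without touching membranes. I'll add an equal volume of rich broth to the wells and compare the four-hour rise in A600 with untreated and antibiotic controls.

The evidence for peak loss is narrow and comes from Listeria, so I'll scan our starter in raw and neutralized control whey. “Compatible” will cover only this starter, dose and fermentation condition.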